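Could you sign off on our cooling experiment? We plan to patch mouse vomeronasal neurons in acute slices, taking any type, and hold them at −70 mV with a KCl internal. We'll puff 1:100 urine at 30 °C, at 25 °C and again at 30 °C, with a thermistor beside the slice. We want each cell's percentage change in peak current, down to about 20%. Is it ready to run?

Your result will be a ratio of two peaks, so ask how large the expected difference is in the instrument's own units. A respectable percentage of a tiny signal can be smaller than the wobble in the trace, however carefully the treatment is controlled.

That is your position. Urine at that dilution and voltage gives about 2–4 pA, so you would be chasing roughly 0.6 pA. The ratios would scatter widely, and you could end up reporting that cooling makes no difference when it does.

Change the stimulus before you start. In responsive neurons, 10 nM 17β-estradiol 3,17-disulfate (E1050) gives currents you can budget at about 500 pA, making your target change about 100 pA. The reason for the gap is unknown, and other pure ligands won't necessarily do the same. The price is screening: work in the apical layer and expect anywhere from under 1% to about 12% of cells to respond, against about 40% for urine. Calcium imaging may help you find them.

The large amplitudes come from one laboratory's mutant mice, so check them in yours at both temperatures. Repeat 5 s pulses at 30 °C to establish recovery time and rundown, then express each cooled response relative to that cell's own warm responses.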